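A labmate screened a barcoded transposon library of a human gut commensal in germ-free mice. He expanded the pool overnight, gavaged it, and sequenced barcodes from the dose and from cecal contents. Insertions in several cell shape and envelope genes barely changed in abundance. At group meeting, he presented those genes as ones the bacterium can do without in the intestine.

Sequencing shares a blind spot with plating here. Mutants that deform while dividing may recover overnight and enter the host looking healthy, which can hide a major colonization cost. He should dose the library from exponential and stationary cultures in parallel, with equal viable counts, and sequence each input separately. For each mouse, he should divide a mutant's output abundance relative to neutral barcodes by the same input ratio, then compare log values between doses. Nobody knows how many genes behave this way, so his current calls apply only to stationary inocula.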